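A gel band can survive five minutes with RNase H and still contain the enzyme's usual target, an R-loop, in which RNA has invaded double-stranded DNA. Some R-loops resist when the displaced strand folds into a quadruplex, probably owing to its stability. Counting only what disappears underestimates them.

Photoelectron spectroscopy has a comparable blind spot. It registers excited molecules by ejecting their electrons, yet can skip a slow intermediate, possibly because that state needs more energy than the light provides. The mechanisms are unrelated, but both methods count a response that some forms give poorly.

**Worked case**

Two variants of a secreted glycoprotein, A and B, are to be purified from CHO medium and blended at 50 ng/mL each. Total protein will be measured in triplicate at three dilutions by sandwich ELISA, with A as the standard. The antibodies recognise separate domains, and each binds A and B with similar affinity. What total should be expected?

The total spans two forms, but the scale comes from one, so each contributes only in proportion to its response. B may be the counterpart of the resistant loop or unseen intermediate. If its response relative to A is r, the expected reading is roughly 50 + 50r. At r = 0.25, that is about 60 ng/mL, and a correct blend appears underfilled.

A factor this large is possible despite similar affinities, perhaps because capture at one domain alters the detection site in another. All three dilutions would still agree. Since r may also be near or above one, the total cannot be predicted until it is measured.

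Quantify each pure variant by A280, run both series on one plate in sample matrix, and calculate r as B's apparent concentration divided by its known concentration. If r is unacceptably far from one, measure the blend with variant-specific assays, each calibrated with its own variant, and add the results.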